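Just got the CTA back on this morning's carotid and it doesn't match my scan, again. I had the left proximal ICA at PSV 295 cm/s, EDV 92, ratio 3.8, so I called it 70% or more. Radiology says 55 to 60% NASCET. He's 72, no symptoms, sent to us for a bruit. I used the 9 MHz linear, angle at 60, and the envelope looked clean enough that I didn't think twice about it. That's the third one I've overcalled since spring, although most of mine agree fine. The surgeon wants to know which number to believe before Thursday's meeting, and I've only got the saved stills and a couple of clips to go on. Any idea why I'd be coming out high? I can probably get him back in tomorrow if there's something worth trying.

I'd give the surgeon the CTA figure, provided calcium isn't obscuring the lumen. Your measurement may well be right, but the 230 cm/s threshold often overcalls, and your EDV and ratio both fall in the 50 to 69% band, below the usual cutoffs of 100 and 4.

Check the CTA for two things that can raise velocity. Severe right-sided disease sends extra flow up the left, in which case trust the ratio more. A long narrowing can also produce a faster jet than a short one of the same width, so measure it end to end. That effect doesn't hold everywhere, so check whether your overcalls are longer than similar stenoses you graded correctly. Then check your stills, because a cursor set at 60 when the true angle is 50 reads nearly 30% high. Excess gain adds a little more.

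It's worth bringing him back. Record his blood pressure, scan both sides, align the cursor with the colour jet at 45 to 60 degrees, and lower the gain until background speckle disappears. Have a colleague repeat it blind. A clear drop points to technique, while another reading near 295 points to his anatomy or flow.

For Thursday, I'd report "probably 50 to 69%, with disproportionately high PSV". If uncertainty would change treatment, ask for a second CTA read perpendicular to the centreline, then contrast MRA if needed. Pull your other two overcalls as well, and look for the same features.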